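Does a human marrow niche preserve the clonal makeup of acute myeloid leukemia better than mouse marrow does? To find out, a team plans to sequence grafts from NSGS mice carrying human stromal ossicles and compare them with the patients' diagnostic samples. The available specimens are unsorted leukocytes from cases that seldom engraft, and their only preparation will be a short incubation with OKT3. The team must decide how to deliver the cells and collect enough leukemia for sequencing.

Inject the cells intravenously rather than into the ossicles. This choice follows from how a graft suitable for sequencing arises.

Each inoculum contains leukemia and T cells. Weak leukemia needs months to establish, whereas expanding T cells can cause graft-versus-host disease sooner. A useful graft therefore requires both that leukemia reaches the niche and that T cells stay controlled.

The first requirement hardly distinguishes the routes, since circulating AML colonizes established ossicles about as well as locally delivered AML, even without irradiation. The second does distinguish them. Brief OKT3 exposure can control T cells given intravenously yet fail inside an ossicle or bone, possibly because coated cells are cleared more readily from blood. That mechanism is untested. Local injection thus adds risk for little gain, unless T cells are physically removed first. Vigorous AML appears to hold survivors down, so it makes a misleading pilot.

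The procedure follows from this reasoning.

1. Give the ossicles 4–8 weeks to form, and include mice without them to isolate the niche's effect.
2. Add 1 µg OKT3 per million leukocytes for 15–30 minutes. Without washing, inject 0.4–1.0 million cells intravenously per mouse.
3. Monitor weight and clinical signs regularly. Stain blood roughly monthly for human CD45, CD3, CD33, CD34 and CD14.
4. Because either population raises human CD45, score them apart. Engraftment means at least 1% human CD45-positive cells with CD33, CD34 or CD14. At least 1% with CD3 means T-cell expansion and closer welfare checks.
5. Collect tissues near 30 weeks, or sooner at humane endpoints. Process each ossicle apart from mouse marrow, because weak grafts may never appear in blood.
6. Sort blasts, confirm patient mutations, and compare variant allele frequencies across the input, sites and replicate mice.

Expect some specimens to fail regardless. The underlying evidence is narrow and other laboratories have had mixed outcomes, so confirm T-cell control and ossicle colonization in your first cohort.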